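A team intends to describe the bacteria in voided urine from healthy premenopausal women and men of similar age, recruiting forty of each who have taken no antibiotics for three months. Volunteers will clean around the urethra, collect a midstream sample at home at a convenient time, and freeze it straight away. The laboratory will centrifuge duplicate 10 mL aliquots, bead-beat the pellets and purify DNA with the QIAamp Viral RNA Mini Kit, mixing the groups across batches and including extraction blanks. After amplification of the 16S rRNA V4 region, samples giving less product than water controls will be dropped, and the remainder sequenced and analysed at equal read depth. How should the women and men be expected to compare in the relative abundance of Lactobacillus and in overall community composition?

Voided urine carries bacteria from the urethra and surrounding genital surfaces as well as any from the bladder, even after cleaning and midstream collection. In most healthy premenopausal women, oestrogen supports a vaginal community rich in Lactobacillus, which also colonises the area around the urethra. Men have no comparable reservoir, and their samples mostly reflect urethral and skin organisms.

Collection time is uncontrolled, and first morning urine may yield more DNA. To distort the comparison, however, timing would have to differ systematically between the sexes and alter bacterial proportions on a scale rivalling that anatomical difference. Both groups have the same instructions, and concentration mainly affects total yield, whereas the analysis compares proportions in samples that amplify above the water controls. Timing should add only some scatter across forty volunteers per group.

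The women should therefore have a markedly higher average relative abundance of Lactobacillus, which will often make up most of their reads, although some will have Gardnerella-rich or mixed anaerobic communities. The men should generally have little Lactobacillus and larger shares of Corynebacterium, Staphylococcus and Streptococcus. Overall community composition should differ clearly by sex, with considerable variation between individuals and some overlap between the groups.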